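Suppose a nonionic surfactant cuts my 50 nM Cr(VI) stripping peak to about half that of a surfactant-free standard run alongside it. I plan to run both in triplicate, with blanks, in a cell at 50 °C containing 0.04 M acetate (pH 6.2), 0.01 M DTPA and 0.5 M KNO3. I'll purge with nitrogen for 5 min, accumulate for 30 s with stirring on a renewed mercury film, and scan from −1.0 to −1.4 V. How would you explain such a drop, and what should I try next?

Your peak depends on freshly reduced chromium adsorbing on mercury as its DTPA complex, which nitrate then recycles catalytically during the scan. A nonionic surfactant competes for that surface and can hinder electron transfer, so partial coverage could readily halve the current. Renewing the film prevents carryover, but the surfactant adsorbs again during each accumulation.

Could chromium instead be lost in solution? Reduction by the surfactant or its impurities would give Cr(III), whose response fades in DTPA, especially when warm. However, reducing half the Cr(VI) within minutes at pH 6.2 is unlikely with a clean surfactant. Clouding at 50 °C in this salt is also conceivable, but it needs a low-cloud-point surfactant at micellar concentrations, and surface blocking generally starts well below those.

I would read the drop as competitive adsorption. Next, run a surfactant concentration series and compare 10, 20 and 30 s accumulations, keeping temperature and time since mixing matched. Suppression should ease with less surfactant and usually with shorter accumulation. For real samples, dilute if sensitivity allows and use standard additions. If that is insufficient, remove the surfactant with a nonpolar or moderately polar resin such as XAD-7, checking Cr(VI) recovery with a spike.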